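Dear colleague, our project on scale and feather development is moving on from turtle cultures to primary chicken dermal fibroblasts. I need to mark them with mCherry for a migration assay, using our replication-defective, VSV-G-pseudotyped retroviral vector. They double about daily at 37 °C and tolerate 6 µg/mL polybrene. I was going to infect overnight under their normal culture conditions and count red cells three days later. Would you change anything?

I would proceed as you propose. Infection needs its own temperature when cells are kept well below mammalian body heat, as turtle fibroblasts at 26 °C are, because the vector delivers poorly in the cool. Your chicken cultures are already at 37 °C, so that mismatch is absent. Working at biosafety level 2, add the vector and your polybrene at around 40% confluence, and leave the cells in their normal incubator for about 16 hours. Then replace the medium and count mCherry-positive cells on day three against an uninfected well.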